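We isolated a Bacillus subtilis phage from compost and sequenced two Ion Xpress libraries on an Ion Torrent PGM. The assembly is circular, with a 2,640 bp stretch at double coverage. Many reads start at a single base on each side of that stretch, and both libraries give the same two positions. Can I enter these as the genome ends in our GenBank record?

Read edges mark where library fragments end. If terminal DNA is underrepresented, peak and coverage step shift inward together in both libraries. Either true end could lie roughly 75 bp further out, even if the other is exact. That figure rests on little evidence, so measure both ends. Sanger-sequence virion DNA with outward-facing primers 150–250 bp inside each repeat boundary. The terminus is the base before the untemplated A where the signal halves. Until then, annotate both positions as approximate and 2,640 bp as a likely minimum repeat length.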